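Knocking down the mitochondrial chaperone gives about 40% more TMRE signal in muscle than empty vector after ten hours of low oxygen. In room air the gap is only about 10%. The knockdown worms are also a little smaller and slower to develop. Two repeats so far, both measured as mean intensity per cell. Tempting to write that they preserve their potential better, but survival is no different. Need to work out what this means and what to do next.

Don't claim preserved potential yet. After severe hypoxia, TMRE also stains mitochondrial protein aggregates in worm muscle, and chaperone knockdown could produce more, inflating your cell means. Smaller, younger animals may also load differently, and mean intensity per cell reflects mitochondrial density. Unchanged survival doesn't settle it.

1. First look for bright puncta. Exclude and count them, then remeasure the median within the remaining mitochondria on single planes. Normalize each group to its own air control, to see whether knockdown rises or vector falls.
2. Run a third repeat with stage-matched worms, a mitochondrial GFP mask, fixed reoxygenation timing and FCCP controls, testing the interaction between knockdown and oxygen.
3. If the gap survives, check hsp-6p::GFP and atfs-1 dependence, since the mitochondrial unfolded protein response is the obvious candidate. If it vanishes with puncta exclusion, confirm aggregation with a reporter, since polarized fragments look similar. If it vanishes with the other controls, stage or mitochondrial content probably explains it.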